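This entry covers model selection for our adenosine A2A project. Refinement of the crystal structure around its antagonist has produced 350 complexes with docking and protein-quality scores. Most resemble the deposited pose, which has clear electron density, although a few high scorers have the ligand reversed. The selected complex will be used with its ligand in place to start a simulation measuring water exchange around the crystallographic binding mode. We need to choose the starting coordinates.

The usual approach is to keep complexes that reproduce the crystal pose and its contacts, which can discard the best model when the purpose is virtual screening. There the ligand is removed, and a pocket formed around a reversed pose may recognize other chemical families well. Screening projects therefore benchmark models with varied interaction patterns.

Here the ligand stays in place, and its crystallographic binding mode is the subject of the calculation. No other compounds will be docked into an emptied pocket. Filtering on pose is the right choice, so proceed as usual.

1. Superpose each complex on the crystal using the backbone atoms around the pocket. This keeps overall movement of the receptor from counting as ligand displacement.

2. Calculate ligand heavy-atom RMSD without refitting the ligand, allowing for symmetry. Discard complexes above the conventional 2 Å limit, and prefer much closer ones. Reversed poses go regardless of score, because they represent a different binding mode.

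3. Require the hydrogen bonds and aromatic contacts seen in the crystal. A small RMSD can hide a turned polar group, which would change where water binds.

4. Rank the survivors by protein quality, and inspect the leaders for clashes and ligand strain. Bad geometry can push the ligand out of position early in a simulation.

5. Compare the leading complex with the electron density. If refinement has moved well-resolved side chains out of it, use the prepared crystal structure instead, since it has better experimental support.

6. Assign protonation states and restore ordered crystal waters where they fit. Both affect the hydrogen-bond network you intend to measure.

7. Equilibrate several independent replicas and check that the pose persists. This confirms that the water measurements will describe the intended binding mode.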